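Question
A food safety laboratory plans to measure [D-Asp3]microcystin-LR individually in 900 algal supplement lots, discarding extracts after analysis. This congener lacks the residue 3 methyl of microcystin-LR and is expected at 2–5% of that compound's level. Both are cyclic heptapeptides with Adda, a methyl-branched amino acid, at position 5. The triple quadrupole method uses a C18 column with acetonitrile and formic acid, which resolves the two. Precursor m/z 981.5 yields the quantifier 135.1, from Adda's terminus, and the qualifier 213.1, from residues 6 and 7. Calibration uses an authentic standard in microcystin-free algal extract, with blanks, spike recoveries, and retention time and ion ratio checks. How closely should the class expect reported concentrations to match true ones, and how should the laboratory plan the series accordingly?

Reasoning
With an authentic standard, matched matrix and two transitions, I would ordinarily expect agreement within about twenty percent. That assumes the peak in a contaminated lot contains only the intended congener, though, and nothing here tests that. The blanks and spikes lack the minor microcystins that a producing organism makes alongside microcystin-LR.

Could microcystin-LR itself interfere? It is twenty to fifty times more abundant, but it is fourteen mass units heavier and chromatographically resolved, so I can drop that. Suppression may vary between lots, but spike recoveries should reveal it.

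What about a molecule missing a different methyl? Loss at residue 7 gives the same precursor but moves the qualifier to 199, so substantial interference should disturb the ion ratio. Loss from Adda's methoxy group moves the quantifier to 121. However, Adda also has methyl branches nearer the ring, outside the piece that gives 135.1. A variant lacking one of those would retain the precursor and both fragments, plausibly in nearly the same ratio. Only retention would distinguish it, and separating the target from microcystin-LR says little about separating two such isomers.

Would there be enough to matter? If biosynthesis skipped that methylation just two percent of the time, the product would add forty to a hundred percent to the target signal, assuming similar response and coelution. Every listed check could pass. I don't know that this isomer is present or coelutes, but at this abundance I can't dismiss it, and discarded extracts would prevent a direct recheck.

So the class should expect good precision but unproven accuracy, with a real risk of overestimation, perhaps twofold. Before the series, I would run a dozen varied, naturally contaminated lots on a different separation, such as a phenyl column with methanol, comparing the peaks with the standard using fragments that distinguish Asp from methyl-Asp at residue 3. If concentrations and identities agree, the 900 lots can proceed unchanged. If the peak splits or shrinks, the laboratory should adopt the resolving method first.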